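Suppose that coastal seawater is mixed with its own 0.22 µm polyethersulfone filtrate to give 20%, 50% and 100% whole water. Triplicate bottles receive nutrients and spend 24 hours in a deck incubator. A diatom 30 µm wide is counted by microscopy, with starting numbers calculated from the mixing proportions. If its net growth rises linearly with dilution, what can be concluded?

The calculation assumes that a separation has left none of the target in one fraction. Such assumptions fail when some members of the target differ enough to end up on the wrong side.

With coastal prokaryotes this is routine. About a tenth pass a 0.22 µm membrane, and they are smaller than the rest and taxonomically different. Diluted bottles then start above their nominal abundance, exaggerating growth and grazing.

Here, however, the counted cell is over a hundred times wider than the pores. An intact membrane retains it, and the bacteria that pass never enter a diatom count. Use the nominal starting numbers and regress net growth on the whole-water fraction. Under the method's usual assumptions, the negative of the slope estimates grazing, and the intercept estimates nutrient-replete growth without grazers.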